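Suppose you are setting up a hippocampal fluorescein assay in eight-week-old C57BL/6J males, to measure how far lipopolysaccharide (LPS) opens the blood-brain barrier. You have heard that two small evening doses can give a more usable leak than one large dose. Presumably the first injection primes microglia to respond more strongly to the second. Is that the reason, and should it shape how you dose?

Nobody knows the reason. Two evening doses of 2 mg/kg do produce leak, apparently with few deaths, whereas one injection may be too weak at 3 mg/kg and lethal at 5 mg/kg. Evening leak requires microglia or other PLX3397-sensitive cells, but that doesn't establish priming. Total dose or elapsed time could explain the advantage.

1. Inject 2 mg/kg intraperitoneally one hour after lights-off, under red light, and repeat the next evening. Keep to that hour, because morning dosing gives less leak.
2. On your first run, include a small group given 4 mg/kg once, because outcomes vary among laboratories. Match PBS controls to each schedule to establish its baseline.
3. Apply approved humane endpoints and record losses, since a usable model must be survivable.
4. Measure hippocampal fluorescein uptake 24 hours after the final injection, normalizing to serum to allow for differences in circulating tracer.
5. Keep the single dose if mice survive it with leak clearly above baseline. If only the repeated dose achieves that, adopt it.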